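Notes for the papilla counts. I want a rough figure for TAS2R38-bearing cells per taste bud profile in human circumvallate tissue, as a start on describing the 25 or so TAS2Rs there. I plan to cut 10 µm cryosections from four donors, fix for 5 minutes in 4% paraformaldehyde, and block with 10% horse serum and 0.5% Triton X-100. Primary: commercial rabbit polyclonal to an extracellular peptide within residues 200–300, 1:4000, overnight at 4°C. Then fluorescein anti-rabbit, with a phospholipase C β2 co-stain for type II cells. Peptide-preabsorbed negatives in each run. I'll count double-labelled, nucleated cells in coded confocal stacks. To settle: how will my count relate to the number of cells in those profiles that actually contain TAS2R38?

My first thought is that the antiserum could recognise other TAS2Rs. Those sit in type II cells too, so the phospholipase C β2 co-stain wouldn't expose the error, and preabsorption would remove cross-reactive binding along with the intended signal. To inflate my count appreciably, though, a relative would need to share much of the epitope and be abundant in cells lacking TAS2R38. TAS2R38 has no close human paralogue, the extracellular loops are poorly conserved, and 1:4000 disfavours weak binding. I think this is unlikely, and aligning the peptide against the family would be a quick check.

Could I miss cells instead? Brief fixation should spare the epitope, and Triton gives access to intracellular receptor. Faint cells may fall below threshold, but having the co-stain and nucleus to guide me through each stack should help, and a few misses won't spoil a rough figure.

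I therefore expect my count to approximate the number of nucleated TAS2R38-containing cells in those profiles, erring somewhat low if expression is weak in some. They should be a subset of the type II cells. I'll go ahead and report immunoreactive cells per 10 µm profile.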